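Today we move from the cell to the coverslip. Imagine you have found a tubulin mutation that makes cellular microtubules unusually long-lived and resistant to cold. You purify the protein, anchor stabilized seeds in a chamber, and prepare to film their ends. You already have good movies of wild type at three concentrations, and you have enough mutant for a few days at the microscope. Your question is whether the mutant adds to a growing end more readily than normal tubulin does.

You will want to reuse those concentrations, but an eager assembler may polymerize everywhere there. So titrate the pure mutant first, going far below where wild type stops growing. A threefold drop can matter. If the usable ranges never meet, plot speed against concentration for each protein and compare slopes.

Only when every dilution fails should you mix it equally with wild type. Compare that mixture with pure wild type at identical totals, chosen so that the wild-type half cannot grow alone, and verify that. Evidence for mixing is slim, and your answer describes only the mixture.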